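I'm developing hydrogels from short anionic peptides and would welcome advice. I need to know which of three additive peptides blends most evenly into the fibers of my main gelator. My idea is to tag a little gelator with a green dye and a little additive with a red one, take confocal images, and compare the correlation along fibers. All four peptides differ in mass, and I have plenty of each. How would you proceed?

Prepare each pair with the colors both ways round before trusting an image ranking. In cationic C16 peptide amphiphile fibers viewed by TIRF, swapping Cy3 and Cy5 changes the correlation's mean and distribution, even at 5 mol%. Whether that extends to your peptides and dyes isn't established, so don't presume them safe. Handle several independent preparations of each assignment together. If their means differ clearly more between assignments than among repeats, assignment matters.

For the ranking itself, mix untagged peptides before assembly. Record circular dichroism near 220 nm across compositions at a fixed total concentration that gives fully assembled fibers. Clear deviation from the composition-weighted pure signals suggests mixing, although the test says little if those signals are alike.

Next, dilute concentrated equimolar co-assemblies and pure fibers into D2O, verifying that fibers survive. Track each peptide's fully deuterated fraction by mass spectrometry over minutes to days. Kinetics that draw together relative to the pure fibers suggest mixing.

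Pick the additive from this qualitative order, and let the confocal images show whether there are separate networks or large blocks.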